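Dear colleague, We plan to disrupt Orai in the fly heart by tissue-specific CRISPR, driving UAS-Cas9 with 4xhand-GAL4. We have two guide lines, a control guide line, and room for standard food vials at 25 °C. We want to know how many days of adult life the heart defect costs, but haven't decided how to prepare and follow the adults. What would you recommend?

Before choosing, notice that a single regulatory element decides which cells you alter. An element known for one organ may serve several, and the organ you had in mind then gets charged with all the consequences. Cytometrists meet this when they call every CD115-bearing cell in the mouse abdomen a macrophage and thereby include apparent dendritic cells.

Your additional cells are likely to be the wing hearts, which circulate hemolymph through the wings and express hand. Both guides would act there, so their agreement would offer no reassurance. If damaged wings trap flies in food, you would overestimate the days lost to heart disease.

RNAi against Orai or Stim with this driver does damage wings, probably by that route, and makes the deficit about 2.5 times too large. Whether CRISPR does likewise needs testing. On the day of eclosion, record wing condition, then remove both wings under brief CO₂ from mutants and controls, however normal they look. Follow at least three cohorts of about 30 per genotype, up to ten per vial, transferring every three days. Keep winged siblings to measure any exaggeration, report the wingless difference in median lifespan, and check it by driving Cas9 with tinC-GAL4, which should spare the wings.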